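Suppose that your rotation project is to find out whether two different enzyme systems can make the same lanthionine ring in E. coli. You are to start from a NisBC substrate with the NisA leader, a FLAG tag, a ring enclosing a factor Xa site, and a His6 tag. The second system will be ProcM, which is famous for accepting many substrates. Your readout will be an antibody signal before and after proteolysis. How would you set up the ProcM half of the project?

Take out FLAG and put in HA. Do it in the same cloning step that brings in the ProcA leader, and leave His6 alone.

You might expect the leader to be enough, given how tolerant ProcM is. But the FLAG peptide, which comes out largely resistant with NisBC, gives no resistant product with ProcM. You would probably decide that the enzyme was dead or the ring unsuitable, and you would be wrong, because with HA that ring becomes detectable. Remember that an enzyme has no way of knowing which residues you regard as a label. FLAG's concentrated charge is probably what hinders ProcM, though that explanation is unproven.

Now for the measurement. Express your HA construct once with ProcM and once without it. For another negative control, change either of the ring-forming residues to alanine and express that with the enzyme. Treat half of each sample with factor Xa, and take the other half through the same incubation without protease. Then capture the peptide by His6 and probe for HA.

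Think about what the protease does. It cuts a linear peptide into two pieces, and the piece carrying HA washes away. If a thioether spans the cut, HA stays tethered and you still see it.

Make sure that the undigested material gives a healthy signal. Then divide the digested reading by the mock reading and multiply by 100 to get percent resistance. Do not count on all of the peptide being cyclized. What you are looking for is resistance that rises above the controls when ProcM is present.

Any time you change synthetase, put the tags on your list of decisions next to the leader. For this project, keep FLAG in the NisBC half and build the ProcM half with HA.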